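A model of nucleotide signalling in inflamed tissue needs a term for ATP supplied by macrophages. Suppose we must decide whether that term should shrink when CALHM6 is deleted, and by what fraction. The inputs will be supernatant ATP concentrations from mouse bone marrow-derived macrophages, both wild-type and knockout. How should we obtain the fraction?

The protein is mouse CALHM6, whose contribution goes undetected under the brief calcium removal used for CALHM1. Whatever the unresolved cause, that assay would wrongly give the model no CALHM6 term.

Supernatant ATP equals what cells release, including by lysis, minus what is degraded. We therefore need conditions that engage CALHM6-dependent release and limit loss. Resting cells provide these when left for three hours in calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and the breakdown inhibitor ARL 67156 at 1 mM.

Call the stimulated wild-type and knockout concentrations W and K, and their inhibitor-only counterparts W₀ and K₀. Then W − W₀ is the whole stimulated rise, and K − K₀ is the rise without CALHM6. The dependent fraction follows:

f = [(W − W₀) − (K − K₀)] / (W − W₀).

Expect roughly three quarters. Lysis cancels only if equal, so compare LDH, which catches gross imbalances only. Apply f to the model's stimulated rise under these conditions, and label it CALHM6 dependence, since passage through the pore remains unproven.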